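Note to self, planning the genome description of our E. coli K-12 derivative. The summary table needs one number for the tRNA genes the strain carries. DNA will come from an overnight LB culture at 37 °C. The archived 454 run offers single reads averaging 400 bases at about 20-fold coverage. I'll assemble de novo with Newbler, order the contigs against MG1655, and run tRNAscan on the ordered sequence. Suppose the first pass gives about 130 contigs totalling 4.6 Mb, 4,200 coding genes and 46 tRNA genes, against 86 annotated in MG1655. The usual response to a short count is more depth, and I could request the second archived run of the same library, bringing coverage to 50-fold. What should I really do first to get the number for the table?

I am 40 genes short, and I first need to know whether they are missing from the strain, the reads or only the assembly. Real loss of nearly half the tRNA genes is implausible in a K-12 derivative that grows overnight in LB and retains 4.6 Mb and 4,200 coding genes. Homopolymer errors from 454 could spoil a few predictions, but hardly so many while leaving the coding count nearly normal. I would run tRNAscan in bacterial mode anyway, and standard E. coli tRNAs are easy targets.

Would depth help? At very low coverage, extra reads close sampling gaps. Once those are closed, they mostly repeat the same ambiguities and add erroneous reads. At 20-fold, random gaps should be rare, and the assembly length agrees. Going to 50-fold with the same library leaves the reads 400 bases long and preserves any library bias.

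Read length matters because tRNA genes are unusually repetitive. Many occur as identical copies in tandem clusters, and others lie within the seven rRNA operons, each about 5 kb long. A read can resolve a lone tRNA gene with unique flanks, but cannot span those operons or the longer clusters. Newbler may collapse such copies or leave them in short contigs, which ordering against MG1655 can then discard or place only once. That would remove many tRNA genes while barely changing total length or coding count, which fits what I would be seeing.

Simply copying 86 would miss any real change in my derivative, particularly in tandem arrays. The reads should still hold that information, since collapsed copies contribute extra depth even when they cannot be placed individually.

So I will leave the second run in the archive and first map the existing raw reads to MG1655, keeping multiply mapping reads. I will count each tRNA locus from reads anchored in unique flanks, and use pooled depth relative to single-copy sequence for repeats that cannot be spanned. The table gets that count, labelled as reference-assisted. I am confident that 46 is an undercount and expect a figure at or near 86, with the last copy or two in long arrays less certain.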